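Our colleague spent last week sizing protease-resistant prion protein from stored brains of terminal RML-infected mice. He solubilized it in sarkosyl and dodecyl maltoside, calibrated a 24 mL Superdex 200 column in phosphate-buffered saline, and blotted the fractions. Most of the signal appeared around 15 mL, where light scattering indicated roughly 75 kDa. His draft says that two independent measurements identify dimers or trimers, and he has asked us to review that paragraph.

Such a peak can form when large prions adsorb to the matrix in detergent-free buffer and are apparently released by trailing micelles. These micelles weigh about 70 kDa and can swamp the scattering, so his two measurements may share one error.

The essential revision is a sucrose velocity gradient of both load and peak, alongside monomer and size standards. He should include a detergent-containing gradient and match sample density to the top layer to avoid reaggregation at an interface. Dimers and trimers would stay near the top.

He should also see whether detergent alone reproduces the scattering, and whether adding the detergents to the running buffer moves the protein toward 9–13 mL, suggesting adsorption.

Small oligomers can predominate during early infection or after in vitro amplification, but terminal brain mostly yields multimers of hundreds of kilodaltons to megadaltons. Findings differ among laboratories, so he must measure his own preparation. If the methods conflict, he should report the sedimentation bound, source, stage and standards. For now, the paragraph should say "size undetermined, probably large multimers".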